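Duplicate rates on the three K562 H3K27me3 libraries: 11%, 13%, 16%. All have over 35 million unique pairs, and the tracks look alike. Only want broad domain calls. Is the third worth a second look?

No, the third library is fine. A duplicate rate of 16% is unremarkable beside 11% and 13%, and a spread that small can come from slightly different sequencing depth, starting material or PCR. Over 35 million unique pairs with matching tracks is enough for broad H3K27me3 domains.

Keep all three, handle duplicates identically, and call domains with the same settings, using epic2 or MACS2 in broad mode, for example. Domains supported by at least two replicates make a sensible final set. Judge agreement by bases covered rather than peak counts, since callers split broad domains somewhat arbitrarily.

Use a K562 input or matched control if available, because the line's copy number changes can look like broad enrichment, and remove blacklisted regions.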